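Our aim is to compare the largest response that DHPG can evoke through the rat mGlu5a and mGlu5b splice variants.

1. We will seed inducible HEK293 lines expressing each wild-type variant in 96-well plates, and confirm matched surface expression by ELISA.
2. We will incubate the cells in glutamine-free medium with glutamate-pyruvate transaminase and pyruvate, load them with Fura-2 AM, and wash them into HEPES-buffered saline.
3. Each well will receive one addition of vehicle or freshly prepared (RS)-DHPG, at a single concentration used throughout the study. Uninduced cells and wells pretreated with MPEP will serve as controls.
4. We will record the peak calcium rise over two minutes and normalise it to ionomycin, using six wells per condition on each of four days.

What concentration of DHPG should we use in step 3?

Comparing the largest responses with a single concentration means that it must saturate both variants, or a difference in potency could pass for a difference in maximum. I would expect a half-maximal calcium response at roughly 2 to 10 µM of racemic DHPG, whose activity lies essentially in the S form. On a simple response curve, 100 µM then gives about 91 to 98% of maximum, and 300 µM gives about 97 to 99%. Going to 1 mM gains very little.

I next consider whether a high concentration could create a signal of its own. DHPG is a phenolic compound that oxidises to coloured products, which could disturb an ultraviolet dye such as Fura-2. Here it is freshly prepared, the intact compound absorbs mainly below the excitation wavelengths, and uninduced cells would reveal an optical artefact. Its activity at mGlu1 should be irrelevant in these HEK293 lines, and MPEP checks that the response comes through mGlu5. The HEPES should easily absorb the acid load.

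Desensitisation does not push me lower either, because each well receives one addition and the measurement is the peak. The transaminase treatment limits earlier exposure to glutamate, and the enzyme, pyruvate and their products are washed away before recording. With surface expression matched, I see no reason to dose cautiously at the expense of saturation.

Fura-2 does bind calcium tightly enough to buffer the rise and compress large peaks, so two strong responses could look more alike than they are. Dividing by ionomycin would not undo that, although the ionomycin readings already planned will show how near the dye's ceiling the peaks lie. Reducing DHPG would be no remedy, since the experiment would then cease to measure the largest response.

I am fairly sure that a few hundred micromolar will be on the plateau for both variants, and nothing in the outline argues against it. I would use a final concentration of 300 µM (RS)-DHPG in step 3 and run the study as written.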